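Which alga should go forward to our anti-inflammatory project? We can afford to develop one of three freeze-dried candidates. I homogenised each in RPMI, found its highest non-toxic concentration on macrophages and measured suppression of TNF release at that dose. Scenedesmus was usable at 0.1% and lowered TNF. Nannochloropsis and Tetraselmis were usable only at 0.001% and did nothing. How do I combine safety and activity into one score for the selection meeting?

Hold off on scoring, because both inputs depend on toxicity limits that may reflect residue on the powders. Dried growth medium dissolves into a direct homogenate and can force doses far too low. Your two inactive candidates were tested at a hundredth of the other's dose, and a tolerance gap that large can disappear with washing.

Remake all three, including the freshwater Scenedesmus. Mix gently into RPMI at 10% w/v, spin just hard enough to pellet and collect the supernatant. Repeat once, return to the original volume and only then homogenise at 4°C. Clear at 200 × g for 10 minutes.

Run washed and unwashed preparations in tenfold steps from 1% to 0.0001% for your full assay duration, refining near each threshold. Remeasure TNF at half each washed limit, with viability alongside, and include a dose common to all three. Select on those data.

Salts are suspected, but the removable material could include algal compounds. Test the supernatants for both toxicity and TNF suppression at powder-equivalent doses, and compare their protein and pigment with the extracts so that you do not reward a depleted preparation.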